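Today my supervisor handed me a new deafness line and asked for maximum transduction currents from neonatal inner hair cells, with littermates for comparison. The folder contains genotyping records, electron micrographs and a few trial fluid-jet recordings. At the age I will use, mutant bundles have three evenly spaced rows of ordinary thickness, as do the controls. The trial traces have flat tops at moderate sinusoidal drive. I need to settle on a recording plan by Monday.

My first question is whether the jet can drive the whole bundle without harming it. That becomes doubtful when rows are extra, thickened or crowded. Such bundles can move poorly and then split as pressure rises, which is the reason for putting an excitatory step between two gentle bursts. The micrographs show none of those features here, and the trial traces already flatten at moderate drive. I will use an ordinary sinusoid.

1. I will match age, cochlear position, solutions and holding potential across groups, and have someone code the animals so that I record blind.
2. I will choose cells with bundles undamaged by dissection and place the jet at a consistent distance and angle. Before stimulating, I will check that no steady flow is displacing the bundle.
3. Once in whole-cell mode, I will note leak and series resistance, then save the response to a small stimulus as a reference.
4. I will give short bursts at about 50 Hz, a few seconds apart, increasing the drive gradually while watching the bundle. When the peaks flatten and a further small increase adds no current, I will stop. Reaching this point in every cell matters most, since one fixed drive could confuse reduced sensitivity with a reduced maximum.
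5. I will collect several sweeps at that level, confirm that the inhibitory phase closes the channels, and average the peak-to-peak current.
6. I will repeat the reference stimulus. Sweeps taken after visible damage or a persistent fall in current will be excluded, and any cell that never saturates will be listed as a lower bound.

Each accepted cell will contribute one maximum, and the statistics will account for cells sharing a mouse. If the mutant's saturated currents turn out smaller, larger or similar, I can report that comparison as it stands, with its confidence interval.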